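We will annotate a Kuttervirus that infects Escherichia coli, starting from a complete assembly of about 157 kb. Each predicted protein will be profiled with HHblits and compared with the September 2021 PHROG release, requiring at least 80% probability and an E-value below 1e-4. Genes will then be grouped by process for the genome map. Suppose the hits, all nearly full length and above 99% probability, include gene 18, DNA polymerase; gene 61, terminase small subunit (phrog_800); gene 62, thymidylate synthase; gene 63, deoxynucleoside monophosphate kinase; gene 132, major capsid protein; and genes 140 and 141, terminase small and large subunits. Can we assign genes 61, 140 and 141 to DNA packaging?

A nearly full-length hit above 99% probability is strong evidence that your protein is homologous to a PHROG family. The score says nothing about whether that family was named correctly. Its label is inherited from annotations of its members or related families, so a mislabelled family would give an equally convincing hit. Chance matches and short shared domains are effectively excluded by your scores and coverage, but stricter thresholds would not catch a wrong name.

Genes 140 and 141 have support beyond their labels. They form the expected adjacent pair of small and large subunits, and they lie near the major capsid gene, where packaging genes commonly sit in T4-like genomes. There is no good reason to doubt them.

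Gene 61 is different. It would be a second small subunit, about eighty genes from the large one, in a phage that normally needs only one. An assembly duplication is an unlikely explanation given the normal genome size and different neighbours. Phage genes can be displaced from their partners, but here the partner's requirement is already met by gene 140, and gene 61 sits directly beside thymidylate synthase and a deoxynucleoside monophosphate kinase. As I recall, kutterviruses replace some of their thymine with a hypermodified base derived from hydroxymethyluracil, using a thymidylate synthase homologue, a nucleotide kinase and further modifying enzymes. Gene 61 could well belong to that pathway, although position alone cannot establish its function.

Assign genes 140 and 141 to DNA packaging, but leave gene 61 unassigned on the map, because there is a substantial risk that phrog_800 is mislabelled in that release. Search gene 61 against Pfam and PDB profiles, independently of the PHROG names, and place it with nucleotide metabolism or DNA modification only if those matches support it.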